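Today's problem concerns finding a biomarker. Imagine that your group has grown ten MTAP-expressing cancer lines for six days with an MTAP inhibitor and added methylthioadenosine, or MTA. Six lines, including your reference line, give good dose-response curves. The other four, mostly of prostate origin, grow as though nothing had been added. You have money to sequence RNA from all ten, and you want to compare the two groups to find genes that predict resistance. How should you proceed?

First, treat those four lines for at least 12 days with inhibitor and MTA before you assign them to a group. Your entire gene list depends on those labels, and a line that ignores the drug for six days may have a nanomolar IC50 six days later. You could end up with a signature of response speed and publish it as resistance. Your reference line offers no protection, because it tells you only about its own timing.

So set up a broad titration from 1 nM at 0, 10 and 20 µM MTA. Feed with fresh compounds every second day. Every fourth day, count and move the cells to larger vessels. Adjust for cells you discarded, divide by the corresponding MTA-only count, and find the dose where that ratio is 0.5. Only lines that remain flat throughout belong in your resistant group. You may find that you have none.

Why the delay? Cells may temporarily protect themselves by increasing MTAP, but that remains unproven. Even the 12-day figure has a narrow basis, so keep going until any falling IC50 levels off.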